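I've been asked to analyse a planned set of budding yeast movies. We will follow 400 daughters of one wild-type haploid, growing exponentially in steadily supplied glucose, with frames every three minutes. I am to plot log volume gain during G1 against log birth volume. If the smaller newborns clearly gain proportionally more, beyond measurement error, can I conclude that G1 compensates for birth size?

I'd be comparing cells on a product, specific growth rate times duration, and a product can separate groups through either factor. That matters when comparing strains. A slow mutant can spend the usual time in G1 for its birth size, gain less, and be mistaken for one with a weakened brake on division.

For that to happen, I'd need populations with different growth rates. Here there is one genotype in one steady medium, and in approximately exponential growth, large and small daughters enlarge at roughly the same proportional rate. This is the textbook setting for the plot, where extra gain reflects the longer wait of small newborns.

I'll fit the line as requested. A clearly negative slope would support size compensation in G1, with a slope between zero and minus one indicating that it is partial.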